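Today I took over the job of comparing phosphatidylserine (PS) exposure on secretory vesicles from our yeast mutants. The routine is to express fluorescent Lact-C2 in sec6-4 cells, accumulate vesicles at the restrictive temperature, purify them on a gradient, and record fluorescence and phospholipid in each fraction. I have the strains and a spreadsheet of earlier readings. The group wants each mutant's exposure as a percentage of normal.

Above all, I must subtract the signal of PS-free vesicles before comparing strains. I will grow sec6-4 cho1Δ with the same probe beside the others, in identical medium containing 1 mM ethanolamine. Using fluorescence per phospholipid, my percentage will be 100 × (mutant − cho1Δ) / (parent − cho1Δ).

A plain ratio would count background as PS, so a modest dip could hide an almost complete loss. Synthetic medium may push that background to roughly two-thirds of the parent's signal. Since that figure is uncertain, I will measure it afresh in every medium I use.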